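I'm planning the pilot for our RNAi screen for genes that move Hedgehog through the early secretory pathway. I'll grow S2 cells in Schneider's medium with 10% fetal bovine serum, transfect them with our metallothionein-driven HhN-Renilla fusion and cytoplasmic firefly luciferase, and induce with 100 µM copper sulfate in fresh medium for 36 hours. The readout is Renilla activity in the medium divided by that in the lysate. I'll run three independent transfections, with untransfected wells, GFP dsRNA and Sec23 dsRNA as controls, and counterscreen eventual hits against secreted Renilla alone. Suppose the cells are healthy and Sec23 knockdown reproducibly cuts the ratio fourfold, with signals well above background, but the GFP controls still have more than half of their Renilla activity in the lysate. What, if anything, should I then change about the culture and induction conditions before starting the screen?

Having more than half of the Renilla in the lysate doesn't by itself mean that secretion is failing. With copper present throughout, the cells are still making the fusion when you harvest them. The lysate contains protein that is folding, protein in transit and probably some HhN that has been secreted but remains on cell surface heparan sulfate. Meanwhile, the enzyme in the medium has had up to 36 hours to lose activity. I wouldn't expect any particular split between the two.

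The more serious possibility is that strong induction overloads the endoplasmic reticulum, so that what reaches the medium is mostly leakage from damaged cells. But your cells are healthy, and leakage should not fall when you remove a COPII subunit. A fourfold drop with Sec23 dsRNA argues that most of the signal in the medium depends on the route you want to study. Some fusion may well be misfolded and retained, but evidently not enough to hide a block in export.

Serum can raise the background with coelenterazine, and copper can stress cells or interfere with an enzyme assay. Here, though, the signals are well above background and every well gets the same medium, so neither gives you a reason to change it. Knockdowns that alter copper handling or promoter activity should largely cancel in the ratio, and your firefly readings will help flag sick or poorly transfected wells. The secreted Renilla counterscreen will then help separate general secretion factors from those that matter especially to Hedgehog.

Consider also what the available changes would buy. Less copper might shrink the retained pool, but would cost signal. A longer induction might put more reporter in the medium, but would give essential knockdowns more time to make cells sick. Heparin might release surface HhN, and so raise the ratio, without necessarily separating hits from controls any better. That separation is what the screen depends on, and you already have it across independent transfections.

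I'm fairly confident there is nothing here to fix. Keep the medium, the serum and the 36 hours in 100 µM copper, and start the screen.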